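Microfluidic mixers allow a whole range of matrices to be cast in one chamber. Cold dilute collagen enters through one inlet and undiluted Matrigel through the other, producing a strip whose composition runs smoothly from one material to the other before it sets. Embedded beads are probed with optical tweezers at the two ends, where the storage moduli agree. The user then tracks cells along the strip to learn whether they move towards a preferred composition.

Agreement at the ends can conceal a soft trough between them. Every interior position is a mixture by volume, in which both networks are diluted and collagen fibrils may be less connected. Because stiffness declines faster than concentration, these losses outweigh pore filling. The storage modulus, G′, is likely to persist to roughly 25% Matrigel and lie below both ends at 50–75%. Few formulations support this expectation, so locate the trough directly.

Map the local Matrigel fraction, f, with a tracer, and probe beads at 25%, 50% and 75% in at least three chambers, keeping frequency and Matrigel lot constant. Compare the readings with G′(f) = Gc(1−f)^a + Ge·f^b, where Gc and Ge are the collagen and Matrigel end values, and the exponents are log-log slopes from separate dilution series. This unvalidated, dilution-only guide puts the midpoint at half stiffness if both exponents are two. Inspect fibril branching by confocal reflection too.

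Cells crossing a trough could be following stiffness, connectivity or ligands. Supplying the same final collagen concentration through both inlets removes collagen dilution, but the strip may then stiffen and needs remapping.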